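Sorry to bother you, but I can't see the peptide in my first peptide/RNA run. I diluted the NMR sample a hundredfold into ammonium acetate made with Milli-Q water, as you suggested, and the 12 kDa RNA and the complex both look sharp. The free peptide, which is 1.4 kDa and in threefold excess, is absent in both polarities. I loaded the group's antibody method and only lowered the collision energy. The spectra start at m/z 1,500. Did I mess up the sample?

No, your sample sounds fine. The peptide is simply below your scan range. At 1.4 kDa, its singly charged ion falls near m/z 1,401, and the more likely doubly and triply charged ions are near 701 and 468. Sharp RNA and complex peaks suggest that the preparation worked well.

You can use the same dilution for the next run:

1. Save a copy of the method and set the range to about m/z 300 to 4,000.

2. Start in positive mode, where RNA-binding peptides, usually being basic, show up best. A weak or absent signal in negative mode is normal.

3. If the peptide is still faint, adjust the ion transmission, because antibody methods favour large ions. Depending on the instrument, that means lowering the RF amplitudes, quadrupole profile or transfer time, or selecting the low m/z setting. The easiest way is to copy those values from a peptide method while keeping your gentle source conditions and low collision energy.

4. Zoom in on the expected peaks. Isotopes spaced by 0.5 confirm the doubly charged ion, and a spacing of 0.33 confirms the triply charged one.

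If the complex fades with the new settings, just record one low-range and one high-range spectrum from the same needle. Don't expect the peak heights to reflect the threefold excess, since peptide and RNA ionise and transmit very differently.

Keep today's data, too. If the complex is about 1.4 kDa heavier than the free RNA, you've already shown one peptide bound on your first run.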